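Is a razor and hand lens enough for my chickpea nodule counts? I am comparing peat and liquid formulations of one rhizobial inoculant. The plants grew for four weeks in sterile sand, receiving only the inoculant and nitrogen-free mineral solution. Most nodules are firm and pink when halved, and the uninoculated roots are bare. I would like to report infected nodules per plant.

A quick colour tally could overstate infection if the chickpeas had received a cytokinin such as benzylaminopurine, which can induce pseudonodules that turn pink without rhizobia. That situation calls for finding infected cells in stained sections. Your plants received only inoculant and minerals, so that cause is absent and your razor and lens will do.

Halve the nodules, count the pink ones on each plant and note white or green ones separately. Compare formulations using pots as replicates, and state that you scored by interior colour.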